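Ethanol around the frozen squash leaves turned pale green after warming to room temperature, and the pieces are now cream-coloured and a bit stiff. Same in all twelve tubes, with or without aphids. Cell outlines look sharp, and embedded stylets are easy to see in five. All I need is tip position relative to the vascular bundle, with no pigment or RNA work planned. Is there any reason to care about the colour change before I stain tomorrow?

No, go ahead and stain. Ethanol extracts chlorophyll and dehydrates the tissue, which explains the green liquid, cream colour and stiffness. Losing the pigment actually makes the tips easier to place against the bundles.

- Replace the green ethanol with fresh 70% tonight, keeping the pieces submerged.
- If your stain is aqueous, go through 50% and 30% ethanol to water, about ten minutes each, which also softens the pieces for mounting.
- Photograph the five with visible stylets first, and change solutions by pipette, since stiff aphids are easily knocked off and can take their stylets with them.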